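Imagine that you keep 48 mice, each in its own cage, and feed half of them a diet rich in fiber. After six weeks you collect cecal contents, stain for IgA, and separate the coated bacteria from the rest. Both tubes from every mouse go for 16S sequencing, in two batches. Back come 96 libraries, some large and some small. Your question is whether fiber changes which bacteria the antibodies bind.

Most of you would rarefy everything and consider depth dealt with. But a mouse's coating scores can still reflect the original mismatch between its two libraries. Perhaps denoising loses rare variants in the shallower one, making them look enriched in its partner. We don't know the mechanism for certain, or the usual size, so you have to look in your own data.

First, and this is the step to remember, take the raw totals for each mouse and write down log2 of IgA+ reads over IgA− reads. Call it rel_depth. Zero means balanced, and two means the positive library was four times deeper. Graph it by diet and batch. If the diets occupy separate ranges, statistics cannot untangle fiber from depth. You resequence, or you declare the confounding.

Second, rarefy, convert to proportions, and add a pseudocount. Your index is −(log pos − log neg)/(log pos + log neg). Discard taxa missing from at least three quarters of the mice in either batch.

Third, run PERMANOVA on Euclidean distances between the animals' index profiles. Ask what rel_depth and batch explain, and only then what diet adds, shuffling within batches.

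Fourth, carry that ratio into every taxon's regression: index ~ diet + rel_depth + batch + age + sex. Control the false discovery rate. These scores are far from normal, so bootstrap your hits, and see that both batches agree on direction.

Fifth, try to break your findings. Plot each against rel_depth within diets. Does it survive among similarly imbalanced mice? Does it survive without zeros, or as log2(pos/neg) with half a read as the pseudocount? If not, be suspicious.

Finally, fiber might really alter coating and thereby alter read yield. Compare rel_depth with your sorted cell numbers and percent IgA+, and show your readers the answer both before and after adjustment.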